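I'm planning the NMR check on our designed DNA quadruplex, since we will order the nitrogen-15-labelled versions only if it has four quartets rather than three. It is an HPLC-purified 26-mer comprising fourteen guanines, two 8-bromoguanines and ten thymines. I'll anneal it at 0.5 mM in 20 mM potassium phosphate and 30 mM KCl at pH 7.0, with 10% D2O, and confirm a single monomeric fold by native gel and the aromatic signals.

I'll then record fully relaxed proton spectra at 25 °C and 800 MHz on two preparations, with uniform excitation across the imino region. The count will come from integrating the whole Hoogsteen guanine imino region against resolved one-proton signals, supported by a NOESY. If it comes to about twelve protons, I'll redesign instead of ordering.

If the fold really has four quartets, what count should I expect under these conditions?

Your fourteen guanines and two 8-bromoguanines give sixteen bases, exactly enough for four quartets. Bromine replaces H8 and leaves the N1 imino proton in place, so each brominated residue still contributes to the Hoogsteen region. You will have only fourteen guanine H8 signals, but that does not reduce the imino count. Bromination lowers the N1 pKa somewhat, though not enough to matter for a hydrogen-bonded base at pH 7.0.

The main way to undercount would be exchange with water, especially in the outer quartets. To broaden a line beyond recognition, exchange would have to reach hundreds of times per second. Iminos in an intact outer quartet at 25 °C should exchange around a few times per second or slower, and inner ones far more slowly. Your roughly 60 mM potassium is ample against the 1.5 mM needed to fill three channel sites. Slow exchange can still carry saturation over from water, so use a flip-back or jump-and-return scheme instead of presaturation.

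The 10% D2O does have a visible effect. At equilibrium, about a tenth of each imino site carries deuterium, while carbon-bound reference protons remain fully protonated. Sixteen sites will therefore integrate to about 14.4 against an aromatic proton, and twelve sites to about 10.8. Against a resolved imino, the factor cancels. This matters for your cutoff, since a further 10% integration error would bring a true four-quartet fold down to about thirteen, uncomfortably near your redesign value.

The ten thymines are less troubling. Exposed loop iminos should be largely broadened by exchange, and a protected one straying into the region should be identifiable in your NOESY. Overlap among guanine peaks does not change their total area, and your gel and aromatic checks address mixed folds.

I would expect about 14 to 14.5 against nonexchangeable one-proton signals, corresponding to sixteen sites, and I am confident of that for a stable fold. Divide an aromatic-referenced integral by 0.9 before applying your rule, then order if it is near sixteen and redesign if it is near twelve.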